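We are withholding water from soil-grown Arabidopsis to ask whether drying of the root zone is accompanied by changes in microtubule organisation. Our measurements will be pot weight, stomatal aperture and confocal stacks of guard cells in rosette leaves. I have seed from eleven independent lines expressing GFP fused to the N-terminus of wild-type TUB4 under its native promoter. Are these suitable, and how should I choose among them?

Those lines suit the job. Wild-type GFP-TUB4 becomes a problem when the cells under the objective are root cells, where it remains cytosolic and the T166A variant is needed for good labelling. Although your treatment acts on the roots, your images come from leaves, where the wild-type protein enters microtubules. There is no reason to rebuild it.

Begin with well-watered plants from all eleven lines, and examine guard cells in leaves of the age you plan to sample. Favour lines with clearly separated filaments and a dim cytosol. For each cell, draw a measuring line across the array and calculate density as crossings divided by line length. Check with an independent label, such as a tubulin antibody, that the fluorescent peaks match microtubules.

Next, reject any line whose root elongation, skewing or cell-file twisting departs from untransformed controls, and make sure its stomata close normally. Then run the drying experiment, imaging watered and unwatered plants at the same time of day with identical settings.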